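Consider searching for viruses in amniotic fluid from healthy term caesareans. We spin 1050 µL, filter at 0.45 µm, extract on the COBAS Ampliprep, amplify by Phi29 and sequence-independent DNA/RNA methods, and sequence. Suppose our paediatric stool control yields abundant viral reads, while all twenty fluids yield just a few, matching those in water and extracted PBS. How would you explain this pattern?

Shotgun amplification copies whatever template is available, so a nearly empty sample returns the traces of nucleic acid in its reagents. Stool can contain roughly a billion viral particles per gram, easily overwhelming that background, but its success says little about sensitivity to scarce viruses.

One possibility is that amniotic fluid inhibits amplification. At term it is about 98% water, with a few grams of protein per litre, against roughly 70 in the plasma that this extractor routinely handles. A millilitre should not overload the chemistry, washing removes most salts and urea, and elective caesarean samples usually contain little blood or meconium. Hiding an abundant virus would require near-complete failure of both amplification methods in all twenty fluids. Recovery of the same contaminants as in the blanks also suggests that amplification worked. Inhibition is therefore unlikely.

Competition for reads sets a more realistic limit. A thousand copies of a 10 kb DNA genome weigh about 0.01 pg, whereas cell-free human DNA passing the filter might total roughly 10 ng. That is one part per million, or about one read per million before amplification bias. Phi29 improves the odds for small circular genomes, but a few hundred copies of a linear genome could be missed. A million copies should be conspicuous. Spinning and filtering also remove cell-associated viruses, while most free virions, at roughly 20 to 200 nm, pass through.

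The best explanation is that healthy term amniotic fluid contains no detectable community of free viruses, and that the few reads come from reagents and handling. Very scarce or cell-associated viruses remain possible. Spiking fluid and PBS with roughly 100 to 10,000 copies of known DNA and RNA viruses would put a number on the detection limit, but is unlikely to change that reading.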